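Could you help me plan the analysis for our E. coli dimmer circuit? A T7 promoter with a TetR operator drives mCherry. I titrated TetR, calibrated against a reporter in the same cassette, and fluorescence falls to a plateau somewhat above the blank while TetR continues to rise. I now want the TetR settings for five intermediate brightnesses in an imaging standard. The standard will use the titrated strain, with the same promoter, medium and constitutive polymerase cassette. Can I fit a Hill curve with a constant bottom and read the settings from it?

A repressed T7 promoter retains a leak proportional to polymerase level divided by its core's activation constant. That makes a fitted constant floor misleading when it is carried to another core or polymerase level. Your standard uses the same promoter and polymerase supply as your titration, so the leak is one fixed number that you have already measured. Your Hill curve is the right tool.

Fit G = F + (G0 − F)/[1 + (R/K)^n], where R is calibrated TetR, G0 is unrepressed brightness, F is the plateau, K is the midpoint and n is the steepness. Leave F free, and fit on a log scale so that the dim points count.

For each target brightness G between F and G0, calculate R = K[(G0 − G)/(G − F)]^(1/n), then convert R to an inducer dose with your calibration. Keep the dimmest target comfortably above F, where the required dose is well determined. Grow the five cultures to steady state and confirm their brightness. You do not need extra cores or a polymerase titration.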